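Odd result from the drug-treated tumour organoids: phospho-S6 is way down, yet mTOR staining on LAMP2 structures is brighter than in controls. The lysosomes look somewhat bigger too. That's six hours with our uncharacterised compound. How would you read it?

My best bet is that the compound inhibits mTORC1 without blocking its recruitment. The Rag GTPases bring mTOR to lysosomes, but activation is a separate step. Catalytic inhibitors such as Torin1 give just this pattern, and the resulting TFEB activation can expand the lysosomal compartment.

Next I'd consider lost Rheb input, through PI3K/Akt inhibition or AMPK activation. Third is lysosomal stress from a weak base or PIKfyve inhibition, where swelling can make mTOR look brighter without true enrichment. Measure the mTOR to LAMP2 ratio per structure at matched imaging depths to check that.

To separate these, treat for 30 minutes, two hours and six hours alongside vehicle, 250 nM Torin1 and 50 µM chloroquine. Blot for phospho-S6K T389, 4EBP1 T37/46, Akt S473 and T308, and ACC S79. Rapid loss of the first three suggests mTOR kinase inhibition, strong T308 loss points towards PI3K, and increased phospho-ACC suggests AMPK. If 4EBP1 is spared, think of a rapamycin-like action or S6K inhibition. Swelling that precedes the signalling drop favours a lysosomal effect, which I'd follow up with LysoTracker.

If it tracks Torin1, go to an in vitro mTOR and PI3K assay. If the imaging stays ambiguous, repeat it in a monolayer, where lysosomes are easier to resolve.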